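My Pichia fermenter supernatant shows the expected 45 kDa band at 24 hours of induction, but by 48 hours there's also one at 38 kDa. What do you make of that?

Most likely a protease is clipping your product, since lysed cells release vacuolar proteases as induction goes on. A Western blot of both time points, with and without PNGase F, should separate the possibilities:

1. If both bands react and remain distinct, it's clipping. Induce at 20 to 25 °C and pH 6, add 1% casamino acids, and avoid methanol excess or starvation.
2. If they collapse into one, they're glycoforms. Remove the glycans or mutate the sites if uniformity matters.
3. If only 45 kDa reacts, you have a fragment missing the epitope, or a host protein to purify away. Mass spectrometry will tell you which.

Meanwhile, harvest at 24 to 36 hours, chill, and add 1 mM PMSF. For persistent clipping, try SMD1168 or mutate the cleavage site.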